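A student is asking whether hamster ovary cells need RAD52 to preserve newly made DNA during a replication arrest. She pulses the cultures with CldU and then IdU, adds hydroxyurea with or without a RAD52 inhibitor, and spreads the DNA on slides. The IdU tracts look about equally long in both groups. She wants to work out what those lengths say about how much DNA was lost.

A tract appears wherever antibody finds at least one labelled strand. A reversed fork pairs two labelled strands, so removing just one leaves the visible length unchanged. Equal lengths can therefore conceal degradation.

The survivor is single-stranded, which makes it a substrate for S1 nuclease. Permeabilise the cells and incubate with 20 U/mL S1, or buffer alone, for 30 minutes at 37°C before spreading. Compare inhibitor with equally digested vehicle. Shortening that needs S1 and is prevented by the MRE11 inhibitor mirin supports degradation. Evidence for this after RAD52 inhibition is limited, so establish the effect in hamster cells.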